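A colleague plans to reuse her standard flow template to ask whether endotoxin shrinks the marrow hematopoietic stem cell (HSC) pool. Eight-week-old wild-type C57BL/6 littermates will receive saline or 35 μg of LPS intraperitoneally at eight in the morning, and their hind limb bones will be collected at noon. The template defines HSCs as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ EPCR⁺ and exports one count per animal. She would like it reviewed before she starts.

EPCR, also called CD201, falls markedly within the conventional HSC gate four hours after this dose in such mice, while the number of cells in that gate stays steady. Her template exports only the EPCR⁺ subset. It will therefore show a shrinking pool and omit the stable total that would make a reader question that interpretation.

The essential correction is to take the count one level higher in the gating tree. After excluding debris, doublets and dead cells, she should select Lin⁻ c-Kit⁺ Sca-1⁺ cells, then CD48⁻ CD150⁺ cells, and stop there. The same definition must serve for saline and LPS animals. Multiplying this population's share of live cells by the live cell yield, from the same bones in every mouse, gives the primary count.

Next, she should keep the EPCR antibody and treat its signal as an outcome. With one positivity threshold for both groups, the template should export the percentage of gated cells that are EPCR⁺, their absolute number, and EPCR intensity across the whole gate. Each deserves its own plot next to the total.

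She may be tempted to use EPCR instead of Sca-1, since inflammation can induce Sca-1 on progenitors. That still makes the count depend on a falling marker and could reproduce the apparent depletion.

Finally, her wording should match the evidence. Reduced expression on the same HSCs is the probable explanation, but an exit of EPCR⁺ HSCs offset by newly Sca-1⁺ progenitors remains possible. The revised template is useful in either case because it shows both measurements, though no direct test of gate accuracy underlies the choice. A statement about how many functional stem cells remain would need transplantation.

She should keep the injections and harvest as planned, revise the export, and answer her question with the conventional phenotypic count, describing the EPCR decline as a separate finding.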